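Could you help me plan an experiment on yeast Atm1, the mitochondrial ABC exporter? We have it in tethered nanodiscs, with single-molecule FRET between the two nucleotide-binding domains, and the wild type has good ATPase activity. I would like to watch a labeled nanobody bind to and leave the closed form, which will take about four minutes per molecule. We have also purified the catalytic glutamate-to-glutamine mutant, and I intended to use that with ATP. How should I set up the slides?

Before adding nanobody, find out how long your target stays closed. The mutant can come apart without hydrolyzing anything, and the benefit of the mutation varies enormously. It can hold TmrAB for tens of minutes, yet leave bovine MRP1 reopening about twice a minute. If Atm1 behaves like the latter, your binding data will mix two conformations. Vanadate is the alternative, but it can leave the related ABCB7 largely open, so test the two side by side.

Start by fixing the target. The fraction still closed at time t is exp(−t/τ_closed), so retaining half for four minutes takes a lifetime of about 350 seconds.

Next, load three channels with mutant, wild type with 1 mM orthovanadate, and wild type without it. Vanadate captures ADP after hydrolysis, which is why it needs the active protein. Supply 5 mM Mg-ATP and saturating substrate to each, including during imaging. These conditions come from MRP1, which has one active site to your two, so treat them as provisional.

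Allow time for many turnovers. Try 10 to 20 minutes, but that is unproven, so keep sampling unexposed areas until the high-FRET share stops climbing.

Then record well beyond the untrapped closed dwell. Weak excitation with 300 ms frames may give around 100 seconds before bleaching, at the cost of missing quick openings. You will need even less exposure to verify four minutes.

In the analysis, flag molecules that never close despite long observation in ATP. They can be a third or more of a preparation. State their share and omit them from the rates. Determine k_bleach from signals that vanish for good, keeping recoverable drops separate, and apply 1/τ_closed = 1/τ_observed − k_bleach.

Finally, compare occupancy and lifetime across the channels. Choose a trap that yields enough closed molecules, clearly outlasts the untrapped control, and reaches your target. If neither does, score binding and bleaching within closed segments only, censoring each when the transporter opens.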